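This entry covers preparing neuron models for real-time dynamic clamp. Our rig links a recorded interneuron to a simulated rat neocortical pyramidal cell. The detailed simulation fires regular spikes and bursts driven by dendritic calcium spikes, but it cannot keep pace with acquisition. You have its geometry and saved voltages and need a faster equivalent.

Place one long, thin, active compartment between the soma and the merged dendrites. Merging alone shortens the tree, which can cost pyramidal models their bursts and Purkinje models their tonic firing.

1. Leave the soma alone and form three serial cylinders with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, using branch radii and lengths. This provides the speed.
2. Add the connector with dendritic channels and passive properties, because simply adding load supplies no separation. Use smooth-dendrite capacitance for it and its neighbor, and spiny-dendrite capacitance beyond.
3. Scale dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by the ratio of original to reduced dendritic area. This compensates for missing membrane.
4. Fit connector length against every original firing mode, refreshing that ratio as you go. Use your model's axial resistivity, since suitable lengths depend on it.
5. If bursts vanish, test shorter and longer connectors, since either extreme can remove them.
6. Verify dendritic voltages and synaptic responses before recording. The connector is artificial, and its track record is one Purkinje model.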